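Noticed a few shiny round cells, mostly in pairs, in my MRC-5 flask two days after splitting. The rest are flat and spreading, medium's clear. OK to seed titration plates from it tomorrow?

Yes, go ahead. Shiny round cells in pairs are almost certainly dividing, which is just what you want two days after a split. Fibroblasts round up for mitosis and flatten again within an hour or two.

Have a quick look tomorrow, and seed if the flask is about 80 to 90% confluent. If it's still sparse, give it another day. About 10,000 to 20,000 cells in 100 µL per well of a 96-well plate usually gives a monolayer in one to two days. Leaving the plates on the bench for 15 to 20 minutes before incubating helps them settle evenly.

I'd only hold off if rounding became widespread, with granular cells, lots of floaters or cloudy medium.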